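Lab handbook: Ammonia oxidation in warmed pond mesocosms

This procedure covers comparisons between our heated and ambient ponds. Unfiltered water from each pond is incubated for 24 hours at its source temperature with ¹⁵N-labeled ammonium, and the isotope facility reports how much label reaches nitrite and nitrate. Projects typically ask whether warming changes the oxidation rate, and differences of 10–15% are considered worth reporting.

1. **Plan for a changing label fraction.** Pond organisms regenerate unlabeled ammonium and take up tracer. Dividing by ammonium's initial ¹⁵N fraction therefore underestimates oxidation, by a little over a quarter if the fraction halves. Because warming can alter turnover, this alone can create a 10–15% treatment difference.

2. **Fill paired bottles from every pond.** One receives ¹⁵NH₄⁺ and ordinary nitrite, and its partner receives ¹⁵NO₂⁻ and ordinary ammonium. Use 1 µM of each in nutrient-rich water. Matching the additions keeps the chemistry identical.

3. **Collect four time points, starting at zero.** Request concentrations and ¹⁵N fractions for nitrite and nitrate separately. Treat nitrate aliquots with sulfamic acid so that nitrite's label is not counted as nitrate.

4. **Follow ammonium enrichment whenever possible.** Divide the rate of labeled product accumulation by the time-averaged fraction. This directly corrects the bias, which neither close replicates nor a high r² can exclude.

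5. **Calculate a second rate from the partner bottle.** Let f be nitrite's mean ¹⁵N fraction across Δt. These equations do not depend on ammonium labeling:

   Nitrite oxidation = Δ[¹⁵NO₃⁻]/(f × Δt).

   Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

6. **Test the assumptions.** Nitrate should gain the ¹⁵N that nitrite loses, since other nitrite sources or sinks invalidate the calculation. Where a large nitrite pool turns over too slowly to give a signal, rely on step 4.

7. **Account for substrate supply.** When ammonium is subsaturating or unequal between ponds, compare first-order rate constants too, because concentration itself affects the rate.

8. **Accept a modest effect only when step 4 or 5 supports it.** If the two tracers disagree more in one treatment, suspect unequal bias. With initial enrichment alone, label results "apparent rates" and explain that changes in oxidation and in label dilution cannot be separated.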